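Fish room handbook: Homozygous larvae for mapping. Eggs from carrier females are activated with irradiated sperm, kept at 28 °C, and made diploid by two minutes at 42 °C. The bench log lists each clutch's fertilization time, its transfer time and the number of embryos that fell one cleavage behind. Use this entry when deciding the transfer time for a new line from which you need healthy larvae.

Most people first pick the time giving the most stalls, but a doubled embryo may still be badly damaged by heat.

1. Default to 18 minutes, because tolerance peaks briefly between pronuclear fusion and first prophase. The customary 13 and 22 minutes miss this gap.
2. Stain unheated embryos to find when fusion ends, because local timing can shift.
3. Test starts two minutes apart around that point, because the gap is only about that wide.
4. Choose by larvae with inflated swim bladders per treated egg, because the default's advantage per egg is unproven.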